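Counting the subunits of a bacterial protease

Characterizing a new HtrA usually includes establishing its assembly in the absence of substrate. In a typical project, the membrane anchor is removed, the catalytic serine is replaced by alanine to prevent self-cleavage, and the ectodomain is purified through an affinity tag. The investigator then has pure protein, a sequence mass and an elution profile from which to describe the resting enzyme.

The essential further sample is the same construct with its serine intact. Inactivation can change quaternary structure enough for a monomeric enzyme to purify largely as a hexamer. Trapped peptides may contribute, but so may changes in the protein itself, which ligand removal cannot exclude. How many HtrAs behave this way is unknown, so each needs its own comparison.

Purify both forms without denaturation and retain all peaks. Verify the wild type's length by SDS-PAGE and its activity against β-casein. Chromatograph the pair at matched loads, such as 10, 50 and 200 µM, and from about pH 6 to 9. Estimate the subunit number as apparent mass divided by sequence mass. A flexible monomer may give somewhat more than one, and ultracentrifugation or light scattering will resolve doubtful values.

Assign the resting state from intact, active wild type without substrate, and describe any species unique to the variant as mutant-associated. Although many HtrAs are trimers, Gram-positive ectodomains can be healthy monomers. The conclusion covers the soluble domain, since a membrane anchor or substrate may promote assembly.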